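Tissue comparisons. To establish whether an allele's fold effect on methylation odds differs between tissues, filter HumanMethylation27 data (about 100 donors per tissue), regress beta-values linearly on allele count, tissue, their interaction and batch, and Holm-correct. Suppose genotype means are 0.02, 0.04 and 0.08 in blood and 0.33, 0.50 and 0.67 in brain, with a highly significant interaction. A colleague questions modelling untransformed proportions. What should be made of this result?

Start with what your interaction term measures. A linear regression on beta-values asks whether each allele adds the same amount of methylation in both tissues. In your example, it adds about 0.03 in blood and 0.17 in brain, so a highly significant interaction is unsurprising. Your question, though, is whether each allele multiplies the methylation odds by the same factor. Because proportions are compressed near zero and one, a constant fold effect gives small absolute changes near those limits and large ones around 0.5.

We can check how much that matters by converting your means to odds, using beta divided by one minus beta. Blood gives 0.0204, 0.0417 and 0.0870, which are steps of 2.04-fold and 2.09-fold. Brain gives 0.493, 1.00 and 2.03, which are both steps of 2.03-fold. Transforming group means only approximates an analysis of individual values, but the difference in baseline accounts for essentially the whole interaction. Holm correction cannot help, because the additive difference is real and simply answers another question.

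A smaller concern is that array background matters at beta-values as low as 0.02. An offset of 0.01 would appreciably alter the blood fold estimate, so any modest tissue difference remaining after transformation would need confirmation by a method such as deep bisulphite sequencing.

Your colleague is right, and this result does not show that the fold effect differs between tissues. The allele approximately doubles methylation odds per copy in both. Refit using M-values, the log2 odds, with the same predictors, accounting for donor if the tissues are paired. Expect a slope near 1 in each tissue and an interaction near zero. Report the ratio of the two fold effects with its confidence interval, and rerun the other loci on that scale too.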